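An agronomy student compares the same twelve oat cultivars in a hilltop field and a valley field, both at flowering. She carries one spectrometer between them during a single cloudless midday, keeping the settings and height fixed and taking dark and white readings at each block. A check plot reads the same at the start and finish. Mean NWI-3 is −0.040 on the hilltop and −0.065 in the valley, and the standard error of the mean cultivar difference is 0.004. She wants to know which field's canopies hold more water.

**1. What would a hasty verdict get wrong?**

It would dismiss the gap as a possible instrument artifact merely because two sites are involved. That concern arises when datasets come from different spectrometers, or from before and after a change of mirrors or grating. Indices using 970 nm can then be offset despite white referencing, and simultaneous readings of shared canopies are needed to align them. Here, one unaltered instrument measured both fields, and the check plot supports its stability. Her values already share a scale, so she can compare them directly.

**2. How should she carry out the comparison?**

First, she calculates NWI-3 = (R970 − R880)/(R970 + R880) for every plot from its dark-corrected, white-referenced spectrum.

Second, she averages the plots of each cultivar within each field.

Third, she subtracts each cultivar's valley value from its hilltop value and looks over the twelve differences for outliers or strong skew. Their mean is −0.040 − (−0.065) = 0.025.

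Fourth, she runs a paired t test. The statistic is 0.025/0.004 = 6.25 on 11 degrees of freedom, well above the two-sided 5% critical value of 2.20.

Finally, she calculates the 95% confidence interval as 0.025 ± 2.20 × 0.004, or about 0.016 to 0.034. No term for calibration between instruments is needed.

**3. What can she conclude?**

More negative values indicate more canopy water, and the interval excludes zero. She can therefore report that the index shows more water in the valley canopies on that day. The conclusion concerns these two fields and does not identify the cause, since a denser canopy can also hold more water. If she later wants to know whether the hilltop plants were physiologically stressed, leaf water potential would help. Her present comparison stands as calculated.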